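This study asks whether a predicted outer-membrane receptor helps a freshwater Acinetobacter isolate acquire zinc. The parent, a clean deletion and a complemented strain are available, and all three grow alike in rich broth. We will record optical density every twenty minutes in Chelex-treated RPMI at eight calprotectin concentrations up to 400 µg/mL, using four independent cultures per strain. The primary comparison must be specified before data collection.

Primary condition. Strains will be compared in wells containing 25 µM manganese and no added zinc. This exceeds the roughly 17 µM manganese that our highest dose can sequester. Leaving both metals scarce would also starve the parent of manganese, potentially erasing any advantage the receptor provides.

Setup. The base medium will contain 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, with the protein buffer bringing calcium to about 0.7 mm final. Secondary series will contain neither metal, 25 µM zinc alone, or both metals.

Endpoint. Following inspection of the raw curves, eleven-hour density will be expressed relative to the same strain and medium without calprotectin. IC50 values will be given only for converged fits.

Interpretation. Support for zinc uptake requires a deletion defect in the primary condition that both zinc and complementation reverse. Zinc rescue alone is ambiguous because it also saturates calprotectin's manganese site. We will seek confirmation with 10–25 µM TPEN in rich broth.

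Validation. Evidence for this design is narrow and findings elsewhere differ, so the operator must first check dose range, timing and manganese tolerance in this isolate.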